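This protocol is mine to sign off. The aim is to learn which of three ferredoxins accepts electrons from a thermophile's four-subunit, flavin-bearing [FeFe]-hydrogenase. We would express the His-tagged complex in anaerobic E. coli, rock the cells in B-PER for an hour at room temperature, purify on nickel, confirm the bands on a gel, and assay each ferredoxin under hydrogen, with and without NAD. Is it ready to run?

The only quality check establishes that the enzyme is present. Nothing establishes that it works. When every test shares one component, and that component can be silently spoiled in preparation, a row of negatives says nothing about the candidates.

Our shared component is the hydrogenase, and that hour in B-PER can leave it with a few percent at most of the activity obtainable by sonication, though it still purifies. I might cross off all three ferredoxins with the true partner among them. Simply chilling the detergent step isn't a known cure, since it's unclear whether the injury comes from detergent, oxidation or departing cofactor.

I'll rewrite the lysis as sonication in buffer supplemented with 1 mM DTT and 2 mM FMN, at 10 mL per litre of culture. Giving up the closed tube is acceptable with nitrogen-saturated buffers and argon over the sample. We'll use 5-second pulses and rests at about 20% amplitude, in ice water. I'll also add a benzyl viologen assay under hydrogen, using about 20 µg of enzyme at 37 °C, and confirm by hydrogen evolution from reduced methyl viologen. Dyes can't prove that it works with natural partners, but the sonicated preparation must pass both before we spend any ferredoxin.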